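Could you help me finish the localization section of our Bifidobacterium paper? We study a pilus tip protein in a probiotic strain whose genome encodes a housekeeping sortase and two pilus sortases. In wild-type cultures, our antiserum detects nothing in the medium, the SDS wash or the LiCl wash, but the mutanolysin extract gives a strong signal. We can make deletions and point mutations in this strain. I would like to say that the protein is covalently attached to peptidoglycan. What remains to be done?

Wash resistance followed by mutanolysin release is commonly taken as proof of anchoring, but a pilus subunit can behave that way with no sortase present. Digestion liberates tightly held material whether or not it was bonded to the wall.

Your priority is a strain lacking all three sortases, since removing only the housekeeping enzyme leaves two active. Mutating the subunit's sorting motif is an alternative. Also delete the target to validate your antiserum.

Fractionate parent and mutant together. Keep the medium, then split the cells among buffer, 0.5% SDS for 90 minutes at 25 °C, 1 M LiCl for an hour at 42 °C, and mutanolysin in 0.5 M sucrose with protease inhibitors. Equalize loading by optical density times culture volume, and verify the washes with a known non-covalently bound protein.

Look for a gain in the mutant's medium or washes. That supports sortase-dependent or motif-dependent anchoring even when the digest stays strong, though a tip protein may be attached through the pilus shaft. Without a shift, move to SDS-boiled purified walls or mass spectrometry of the linkage. Only chemistry demonstrates the bond itself. Your present data justify "tightly associated with the cell wall."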